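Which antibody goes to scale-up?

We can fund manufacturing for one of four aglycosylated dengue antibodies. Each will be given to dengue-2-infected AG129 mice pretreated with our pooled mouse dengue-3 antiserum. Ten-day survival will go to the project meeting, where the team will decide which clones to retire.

The usual practice is to retire whatever fails, but that can lose useful clones. In such mice, some Fc-silenced antibodies lose against one mouse serum and still protect against a human serum.

1. Titrate our pool and two human sera on K562 cells, so that enhancing strength can be matched.
2. Measure suppression against each, with strong and nonbinding controls, to expose serum-dependent failures.
3. Rank by suppression plus neutralization, since neither is established as the better guide.
4. After mouse confirmation, scale up the best clone protecting against both serum types, and bank those protecting against one.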